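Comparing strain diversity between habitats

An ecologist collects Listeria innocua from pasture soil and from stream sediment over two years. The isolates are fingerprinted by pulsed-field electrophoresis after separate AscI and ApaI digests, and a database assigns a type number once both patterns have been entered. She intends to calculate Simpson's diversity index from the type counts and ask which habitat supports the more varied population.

The database rule decides which strains can be counted. Certain L. innocua clones produce clear AscI fingerprints yet consistently give nothing usable with ApaI, and so never receive a number. When such a clone dominates a habitat, most isolates may be lost, and the remaining assortment looks misleadingly diverse.

The count should therefore begin with all acceptable AscI patterns, clustered by Dice similarity and UPGMA at 1.5% position tolerance. An unsuccessful ApaI digest is repeated once with a fresh plug and a digestible control strain. Provided the control cuts and the plug responds to AscI, renewed failure is scored as the character "ApaI non-typeable". Each type then consists of an AscI pattern and an ApaI outcome, with untested isolates labelled separately.

Diversity is calculated as D = 1 − Σn(n − 1)/[N(N − 1)], where n is each type's count and N includes the non-typeable isolates. Sequencing representatives helps reveal whether their groups conceal several strains.

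Evidence for this behaviour comes from a few dairy plants, so its frequency outdoors must be measured. Failures that track an AscI type across gels suggest a strain property, while those confined to one run suggest a technical fault.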